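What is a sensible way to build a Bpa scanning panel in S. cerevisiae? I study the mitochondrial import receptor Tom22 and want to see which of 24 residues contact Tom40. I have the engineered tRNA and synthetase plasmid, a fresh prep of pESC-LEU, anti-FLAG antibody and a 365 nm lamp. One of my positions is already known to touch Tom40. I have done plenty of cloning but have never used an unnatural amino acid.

Most people would put TOM22 into the stock vector and go straight to mutagenesis. That would copy a hidden problem into all 24 plasmids. The LEU2 fragment in pESC-LEU also encodes tRNA3-Leu, which is reported to cut Bpa incorporation sharply. Real contacts could then give bands too weak to see. One repair at the outset covers the whole panel.

1. Find the tRNA gene in the actual sequence, since it may be unlabeled. It starts 463 nucleotides upstream of the LEU2 start codon. Check any substitute LEU2 vector too.
2. Make sure HpaI and SfoI cut nowhere outside that gene. Digest with both, purify the backbone away from the small segment, and religate the blunt ends. If the sites are unsuitable, use inverse PCR to delete the gene while keeping the LEU2 promoter.
3. Sequence the new junction and check that transformants grow on medium lacking leucine.
4. Swap the galactose promoters for TOM22 under its native promoter, with a C-terminal triple FLAG tag followed by an ochre or opal stop.
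5. Put a single amber codon in each construct, starting with your known contact and two others. Save the unmutated parent as a control.
6. Grow these with 0.5 mM Bpa and with none, then blot for full-length Tom22. Plenty of signal without Bpa means readthrough, which is why complementation is insufficient proof of incorporation.
7. Irradiate on ice at 365 nm, delivering about 54 kJ per square meter in 15 minutes. Finish the panel once the known contact gives a shift that needs both light and Bpa. Read blanks cautiously, because Bpa reaches only about 3 angstroms.

Support for the interference is qualitative and limited to this multicopy vector, and its mechanism is unknown. You can measure it yourself by putting your known contact mutant in both the stock and repaired plasmids.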